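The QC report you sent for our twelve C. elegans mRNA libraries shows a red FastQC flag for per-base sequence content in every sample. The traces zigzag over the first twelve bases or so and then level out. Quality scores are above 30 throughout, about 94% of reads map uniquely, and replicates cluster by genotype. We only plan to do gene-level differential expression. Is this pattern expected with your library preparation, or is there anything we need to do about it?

Yes, this pattern is expected in standard RNA-seq libraries, and you don't need to do anything about it. The random hexamers used to prime cDNA synthesis do not bind perfectly randomly, so the first twelve or so bases have a skewed composition. FastQC assumes an even composition along the read and therefore flags nearly all such libraries. With scores above 30, 94% unique mapping and replicates clustering by genotype, your data look very good.

For the analysis:

- Leave those bases on. They are real transcript sequence, and trimming shortens the reads without changing which fragments were sampled.
- Count reads per gene from the existing alignments with featureCounts, using an annotation that matches the genome build. Check the strandedness setting, since the wrong one can discard most of your counts. RSeQC's infer_experiment.py will identify it.
- Give raw counts to DESeq2 or edgeR, including batch in the design if the replicates were collected on different days. The priming bias is shared across samples, so it largely cancels when you compare the same gene between genotypes.

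You may also see a FastQC flag for sequence duplication. That is usual too, because abundant transcripts produce identical reads, so keep the duplicates unless your libraries have unique molecular identifiers. You can go ahead with all twelve samples.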